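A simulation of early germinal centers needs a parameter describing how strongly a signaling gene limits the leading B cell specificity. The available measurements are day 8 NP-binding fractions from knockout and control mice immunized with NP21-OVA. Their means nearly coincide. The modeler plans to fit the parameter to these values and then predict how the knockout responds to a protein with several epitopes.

Start with what the measurement can reveal. Let D and S be the dominant and subdominant frequencies, and let p = D/(D + S). Suppose gene loss multiplies D/S by k. Then

Δp = p(1 − p)(k − 1)/[1 + p(k − 1)].

Dense NP drives p toward 1 through avidity, so Δp approaches zero even for large k. Algebraically, doubling the ratio moves 98% to about 99%, but moves 67% to about 80%. The existing data therefore barely constrain k, and chimeras receiving dense antigen face the same ceiling.

It follows that S must first be made substantial. Couple NP-OSu (100 mM, DMSO) to OVA (10 mg/mL, carbonate buffer, pH 8) at roughly 1:1, 5:1 and 10:1 molar ratios overnight at room temperature. Discard precipitate, dialyze against PBS and estimate density as (A430/4230)/(A280/30590). Seek values near 3 and 9. Verify each batch in wild-type spleens eight days after 100 µg intraperitoneally, 1:1 with alum, requiring coexistence and opposite leaders.

Next, S must be observed. Immunize both genotypes with each conjugate, and stain parallel samples with NP-PE and fresh OVA tetramer (monobiotinylated OVA and streptavidin-PE, 4.1:1 molar, two hours on ice). Gate live B220+ Fas+ GL7+ cells. With D assigned by the wild-type hierarchy, calculate for each conjugate

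ln k = mean ln(D/S) in knockouts − mean ln(D/S) in controls.

Ratios discard scale, so retain D, S, their sum and germinal center size.

Finally, a simple NP advantage gives k above 1 when NP leads and below 1 when OVA leads. Only k above 1 in both conditions supports a general restraint on dominance. Check that interpretation against naive precursor frequencies, serum IgG1 to both targets, an ELISA for masked OVA epitopes and B cell-specific deletion, which may recover only part of the effect.

Treat k as provisional, because the approach has support from just one gene at day 8. It may include competition before germinal center entry and should not parameterize sequence diversity or later selection.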